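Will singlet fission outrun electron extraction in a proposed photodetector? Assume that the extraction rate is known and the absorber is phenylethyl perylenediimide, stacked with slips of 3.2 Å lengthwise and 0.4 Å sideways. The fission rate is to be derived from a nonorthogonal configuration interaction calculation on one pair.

The natural first move is to use methyl caps and verify the excitation energies. However, the rate also depends on V, the matrix element joining the singlet to the triplet pair, and scales as V² at fixed energies.

In this dimer, methyl nearly preserves excitation energies but gives about 0.6V. The predicted rate is therefore multiplied by 0.6², or roughly a third, unfairly favouring extraction. Ethyl reproduces V within about a tenth, hence V² within about a fifth, although other packings would need a full-chain comparison. Derive this detector's fission rate with at least ethyl retained.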